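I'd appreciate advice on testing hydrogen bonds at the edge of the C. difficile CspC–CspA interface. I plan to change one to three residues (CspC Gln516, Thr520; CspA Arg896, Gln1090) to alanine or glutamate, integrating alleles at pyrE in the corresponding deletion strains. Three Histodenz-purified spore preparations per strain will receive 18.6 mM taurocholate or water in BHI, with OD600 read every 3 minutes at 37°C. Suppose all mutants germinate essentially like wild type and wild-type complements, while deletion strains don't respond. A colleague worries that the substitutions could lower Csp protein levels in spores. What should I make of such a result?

Reduced Csp abundance would matter most if the mutants germinated poorly, because protein loss could then be mistaken for a specific signalling defect. Here they germinate normally, while the deletion strains show that the response depends on these proteins. Any reduction must therefore have left enough functional protein. Western blots would reveal a tolerated decrease, but would not overturn that conclusion.

A more relevant limit is that 18.6 mM taurocholate in BHI is a strong stimulus with plentiful co-germinants. It could conceal a moderate change in sensitivity, and three-minute readings could miss small timing differences. Neither would conceal a loss of essential function.

The result would mean that the tested side chains, and the hydrogen bonds removed by the substitutions, are dispensable for germination under these conditions, in the combinations tested. That is plausible at the edge of an interface, where water can replace lost bonds and the remaining contacts can hold the proteins together. It would not show that binding affinity is unchanged or that the CspC–CspA interaction is unnecessary. Titrating taurocholate and co-germinants would be needed only to extend the claim to normal germinant sensitivity.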